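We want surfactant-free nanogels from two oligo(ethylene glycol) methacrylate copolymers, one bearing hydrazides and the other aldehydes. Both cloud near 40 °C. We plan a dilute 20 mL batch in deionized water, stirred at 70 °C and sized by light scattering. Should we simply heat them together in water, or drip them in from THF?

Most people would worry about salt enlarging the particles, but your water is deionized. A subtler matter is that particles appear before they are bonded, and an early sign overstates success if a later step lacks an ingredient. Some Pseudomonas mutants clear milk agar normally, yet lack a second enzyme needed to grow well on its protein.

The missing ingredient in a nanogel can be the crosslinker. An acrylate-bearing polymer heated in water with a small dithiol and amine can give aggregates that dissolve on cooling, probably because those reagents stay outside. That chemistry calls for dripping everything together from THF.

Your reactive groups, though, are both attached to collapsing chains, and they join without an added catalyst. Aggregation itself brings the partners together, with no small molecule to leave behind. Heat them together in water and size them as planned.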